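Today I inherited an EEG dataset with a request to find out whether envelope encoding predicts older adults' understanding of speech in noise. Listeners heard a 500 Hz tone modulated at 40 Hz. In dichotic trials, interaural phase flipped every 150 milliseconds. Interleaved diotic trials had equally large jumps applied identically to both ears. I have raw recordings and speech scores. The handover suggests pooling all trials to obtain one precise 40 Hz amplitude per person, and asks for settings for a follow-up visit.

The regression depends on what that amplitude represents. A flip every 150 milliseconds gives about 6.67 flips per second, and the sixth harmonic of the response to them is exactly 40 Hz. Pooling could mix binaural sensitivity into my envelope predictor, and binaural sensitivity might itself relate to speech scores.

For an envelope response A and a harmonic H at relative phase φ, I would measure sqrt(A² + H² + 2AH cos φ), or about A + H cos φ when H is small. I might have predicted suppression from what isolated flips do, but with this regular pattern I should expect a modest increase. Longer epochs cannot separate identical frequencies.

My plan has five steps.

1. I will keep the conditions separate. The diotic jumps already match any disruption within each ear.
2. I will cut three-second epochs, each containing ten complete back-and-forth cycles, reject artifacts, and average complex spectra before taking magnitudes.
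3. I will plot the full harmonic series for both conditions, paying particular attention to 33.3 and 46.7 Hz.
4. I will compare dichotic peaks there with the dichotic minus diotic difference at 40 Hz. They could look trivial beside the whole response and still be large enough to explain that difference. Subtracting their magnitudes would ignore phase, so it offers no correction.
5. If the sizes are similar, I will regress speech scores on diotic amplitude alone. Exclusions will rest on nonharmonic noise and artifact rejection rates.

I will describe overlap only as plausible. Its contribution has not been tested directly, and rhythmic modulation of the envelope response could also create neighboring peaks. The direction may differ with our electrodes, too.

For the follow-up, I will recommend 80 Hz modulation with unchanged flip timing for checking quality across conditions, because little harmonic energy should remain there. I will retain a diotic 40 Hz block so that the predictor stays comparable between visits.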